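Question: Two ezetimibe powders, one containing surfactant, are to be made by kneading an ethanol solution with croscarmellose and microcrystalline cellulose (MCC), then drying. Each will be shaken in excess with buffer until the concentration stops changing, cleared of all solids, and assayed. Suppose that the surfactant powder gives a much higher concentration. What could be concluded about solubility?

Model answer: Suspended drug could inflate the assay, but the solids are removed first. A subtler issue is that the filler is present during drying, which can change granule structure and hence the speed of release. Ezetimibe dried with MCC can release more slowly than when MCC is blended in last. Findings vary among labs, so a claim about speed would need checking against both that route and a dry blend.

To distort a result, however, a difference in rate needs a measurement taken while the concentration is still changing. These samples are read at equilibrium, which a slower powder simply reaches later. The order of MCC addition may shift that plateau when surfactant is low, but both powders here are made in the same order. The experiment can therefore run as planned, and the result would show that including surfactant raises the formulation's equilibrium solubility in this buffer.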